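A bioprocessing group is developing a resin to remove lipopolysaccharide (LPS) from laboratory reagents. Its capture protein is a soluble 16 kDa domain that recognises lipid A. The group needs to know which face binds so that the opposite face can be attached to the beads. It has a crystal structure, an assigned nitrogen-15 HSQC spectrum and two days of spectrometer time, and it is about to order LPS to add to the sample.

The right purchase follows from what sets a peak's position. In fast exchange, a nucleus reports the average of its free and bound environments. Its displacement is therefore the full bound shift multiplied by occupancy:

Δδ = Δδmax × [L]/(Kd + [L]).

Here [L] counts only free, accessible ligand. When [L] is far below Kd, the displacement approaches zero however much material was weighed out. Compact, uniform rough LPS seems the natural choice, but its poor solubility can create exactly this condition, even with detergent. A hydrophilic O-antigen improves dispersal without having to touch the protein. The group should therefore begin with smooth LPS, purified of protein, nucleic acid and capsular polysaccharide.

Smooth LPS still aggregates, and slow tumbling broadens peaks. This probably explains why some proteins lose signal throughout a domain at 0.2–0.5 mg/mL. It follows that the titration must start low. Record a reference, add 0.1 mg/mL, and calculate each peak's intensity relative to the reference before every further addition. If intensities hold, advance to about 0.8 mg/mL, extending towards 2 mg/mL for weak shifts. General fading cannot identify a face, and smaller doses may not restore a map.

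Because peaks also respond to solvent changes, use matched, detergent-free buffer, such as 50 mM phosphate, pH 8, with 150 mM NaCl at 25 °C. If the domain oligomerises, consider deuteration, TROSY and methyl labels.

Nitrogen shifts span a wider range than proton shifts, so combine them as √(ΔδH² + (0.14ΔδN)²). Flag values exceeding twice the standard deviation, possibly only 0.02 ppm, and record disappearances separately. Variable chain lengths require mass units, and unknown [L] rules out fitting a Kd. Expect no plateau.

Finally, a real site should gather the flagged residues into one patch, possibly between subunits, although it will not define a pose. Where feasible, mix unlabelled protein with carbon-13-labelled LPS. A new upfield acyl methyl signal with unmoved O-antigen signals supports lipid A contact. These checks matter because the approach is established for only one transport system and serotype, and commercial preparations may behave differently.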